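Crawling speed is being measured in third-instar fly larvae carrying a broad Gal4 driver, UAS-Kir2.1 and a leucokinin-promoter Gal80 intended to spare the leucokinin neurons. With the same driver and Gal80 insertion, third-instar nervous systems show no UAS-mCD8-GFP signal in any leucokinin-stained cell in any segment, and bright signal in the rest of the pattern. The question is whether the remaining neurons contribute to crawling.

A UAS transgene is expressed wherever Gal4 escapes inhibition by Gal80. It follows that a promoter supplying too little Gal80 leaves supposedly spared cells expressing Kir2.1, and a co-expressed gene's promoter may then serve better. It also follows that the escaping Gal4 would drive a reporter in those cells. Here the reporter is absent from all of them, with the actual driver at the scored stage, and persists in the targets. Therefore keep the leucokinin line. Compare speed with the no-Gal80 and parental controls, and attribute a persisting defect to the remaining neurons.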